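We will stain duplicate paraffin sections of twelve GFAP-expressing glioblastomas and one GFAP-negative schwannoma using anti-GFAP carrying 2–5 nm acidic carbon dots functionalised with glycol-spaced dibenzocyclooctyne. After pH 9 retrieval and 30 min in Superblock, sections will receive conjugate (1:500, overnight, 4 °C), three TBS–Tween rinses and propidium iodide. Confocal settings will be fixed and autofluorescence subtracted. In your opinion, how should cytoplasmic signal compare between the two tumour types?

Your comparison depends on the fluorescence following the antibody, so the first thing I would weigh is whether the dots bind tissue by themselves. Dibenzocyclooctyne is hydrophobic and can react slowly with thiols, while acidic dots could be attracted to basic proteins. Against that, the dots are small and hydrophilic, their negative charge disfavours binding to nucleic acids and much of the matrix, and the glycol spacers reduce sticking. Fixed, processed tissue has no azides and relatively few free thiols. You are also blocking, diluting 1:500 and washing with detergent.

To erase the contrast, that background would have to rival staining of a very abundant cytoskeletal protein. To create a false contrast, it would have to favour glioblastoma cytoplasm strongly over schwannoma. Neither seems likely, although necrotic areas may collect some conjugate and are best left out of your measurements. The schwannoma will reveal any general stickiness.

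The other thing I would consider is propidium iodide, which binds cytoplasmic RNA as well as DNA and could spill into the dot channel if your detection window extends into the red. It should nevertheless be much brighter in nuclei, so significant spillover would show up as glowing nuclei in the dot channel of both tumour types. With ordinary channel separation, it should not mimic or conceal fibrillary GFAP staining.

I expect clearly stronger cytoplasmic signal in the glioblastomas, in cell bodies and processes, with variation between and within the twelve tumours. The schwannoma cells should be close to background after autofluorescence subtraction, while propidium iodide shows nuclei in both. That difference can reasonably be read as GFAP staining.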